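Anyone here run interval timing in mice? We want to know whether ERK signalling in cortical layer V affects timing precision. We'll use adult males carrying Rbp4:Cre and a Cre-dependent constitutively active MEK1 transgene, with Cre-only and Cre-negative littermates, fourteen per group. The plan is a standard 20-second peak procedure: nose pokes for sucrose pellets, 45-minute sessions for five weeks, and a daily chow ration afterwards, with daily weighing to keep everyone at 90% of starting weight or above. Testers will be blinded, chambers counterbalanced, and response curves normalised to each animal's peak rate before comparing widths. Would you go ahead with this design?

Rbp4:Cre is used as a layer V driver, but the transgene will be switched on wherever Cre has been active and its own promoter permits. Rbp4 encodes retinol-binding protein, which is made chiefly in liver and also in fat. A Cre line need not reproduce the native gene's whole pattern, so peripheral recombination is a risk rather than a certainty. Still, sustained MEK1 activity in those tissues could alter liver growth, glycogen storage and glucose supply, and neither control group would share the problem.

That matters because the feeding plan assumes that 90% of starting weight is the same physiological state in every mouse. Animals on a daily ration often eat it quickly and then fast for most of the day. A mouse with impaired liver metabolism could look healthy with free food yet become hypoglycaemic before its next session, perhaps dangerously so. Daily weighing would not reliably catch this, particularly if an enlarged liver masked lost tissue. Even a milder difference could change the value of a sucrose pellet.

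Normalising to peak rate removes simple differences in response vigour, but hunger and malaise also shift when mice start and stop responding, which changes the width itself. A metabolic effect could therefore read as altered timing precision. The Cre-only littermates cover effects of the driver, while blinding and counterbalancing cover testers and chambers, so those parts need no change.

I would hold the full cohort and first put a few double-transgenic males and littermates through a closely supervised week or two of the intended ration, measuring glucose before feeding and refeeding at once if any becomes hypoglycaemic, cold or lethargic. At the end, examine their liver and fat for transgene expression and abnormal growth. If they tolerate the ration like controls and those tissues are essentially unaffected, run the design as written. If not, activate MEK1 with a Cre-dependent virus injected into the cortex of adult Rbp4:Cre mice, and keep the same behavioural procedure.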